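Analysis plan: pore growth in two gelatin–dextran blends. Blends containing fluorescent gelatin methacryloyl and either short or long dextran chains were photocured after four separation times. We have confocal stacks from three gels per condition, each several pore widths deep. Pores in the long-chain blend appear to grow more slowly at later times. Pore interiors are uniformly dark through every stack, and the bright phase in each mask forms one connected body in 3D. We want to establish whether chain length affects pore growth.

We will calculate local thickness directly on the segmented pore phase. Distance-based diameters come out too small when coarsening leaves droplets of labelled matrix inside pores, because each droplet acts as a wall. If that happens in only one blend, it can imitate slower growth. Here the interiors are dark throughout and there are no detached bright components, so there is nothing to reassign and the masks will be used as they are.

1. We will confirm that all masks were made with the same procedure for depth correction and segmentation.
2. We will apply the lateral and axial voxel calibration, resampling to cubic voxels if the software requires it.
3. We will report mean local thickness for each gel, describing it as a volume-weighted mean diameter. The stacks are deep enough to support this 3D measure.
4. We will plot diameter against separation time and compare the blends, using gels as the replicates.

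If the long-chain curve lags by more than gel-to-gel variation can explain, we will interpret that as slower pore growth.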